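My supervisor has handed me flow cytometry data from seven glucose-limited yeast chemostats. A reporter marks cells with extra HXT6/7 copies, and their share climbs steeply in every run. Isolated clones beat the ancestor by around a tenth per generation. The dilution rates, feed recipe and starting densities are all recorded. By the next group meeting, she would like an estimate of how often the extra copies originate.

A sweep's steepness mainly reveals selection, while its timing carries the formation rate. Any timing error in my model can therefore end up in the rate without hurting the fit. At this advantage, Wright–Fisher would probably land three to five times too high, even with population size matched. I'll fit each run using stochastic chemostat dynamics, including glucose use, washout and growth from inoculation. Because the bias is only roughly known, I'll also fit Wright–Fisher to chemostat simulations with rates I choose, and use its error ratio to correct any Wright–Fisher rate I show.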